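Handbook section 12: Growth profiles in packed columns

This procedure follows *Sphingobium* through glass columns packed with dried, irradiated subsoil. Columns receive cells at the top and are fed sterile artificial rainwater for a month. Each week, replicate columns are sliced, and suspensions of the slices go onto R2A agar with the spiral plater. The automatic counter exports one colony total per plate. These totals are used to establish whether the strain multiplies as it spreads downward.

Each exported total combines colonies of the added strain with those of any culturable organism that survived irradiation. Dry soil can retain viable *Deinococcus* after tens of kilograys. Rainwater then lets survivors feed on killed biomass, so colonies from a deep slice could appear without *Sphingobium* ever arriving. Evidence on the frequency of this problem is sparse, so every batch needs checking.

1. Moisten and incubate batch samples, plate them repeatedly and hold the plates for seven days or longer. Rare or slow survivors need time to show themselves.
2. If colonies develop, autoclave all packed columns within a few days of use, since all must share the resulting chemical changes. Twenty minutes at 123°C is a starting point for 50 g of moist, irradiated soil in a 500 mL bottle. Columns heat differently, so always retest.
3. Reserve replicate uninoculated columns for every harvest, including the final one, under the same flow, temperature and handling. Record their detection limit. These are essential because they reveal what the soil produces unaided over the whole month.
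4. Wash the inoculum to avoid carrying in nutrients. Harvest on day zero to establish recovery, then continue to the plateau.
5. Test representatives of every colony type by strain-specific PCR, and use each type's abundance to estimate the confirmed fraction, f. This is equally essential because the counter cannot identify organisms.
6. Compute net doublings as log2(fN/N0), with N the total count and N0 the day-zero inoculant count. Express both per gram of dry soil over the whole column, so that movement between slices is not scored as growth. Account separately for cells washed out.

Accept the exported totals when controls remain blank and PCR confirms identity. If neither was checked, label them as upper bounds on recoverable *Sphingobium*.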